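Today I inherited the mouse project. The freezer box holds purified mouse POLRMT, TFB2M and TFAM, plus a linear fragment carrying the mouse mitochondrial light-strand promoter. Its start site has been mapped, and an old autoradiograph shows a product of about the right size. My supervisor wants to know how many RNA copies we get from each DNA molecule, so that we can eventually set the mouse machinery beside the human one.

I need a molar readout, and a short primer labeled on its 5′ phosphate would provide one. My instinct is to order a dinucleotide, or to end the primer on a distinctive base if the start is repetitive.

Both instincts fail at the human light-strand promoter. That transcript starts with three identical bases, and the right primer is the homopolymer trimer covering +1 to +3. The dinucleotide slips or picks up the +4 nucleotide too soon and stalls, while the apparently anchored +2 to +4 trimer is a poor starter. If I choose by base pairing alone, I could mistake bad priming for a species difference.

For the human reactions, then, I will use +1 to +3. For mouse, that position is only my first candidate, because both promoter and polymerase have changed.

First, I will order the mouse +1 to +3 trimer, along with the dinucleotide and shifted trimer, and label all three. If the mouse start has a repeat, I will give each primer the repeated nucleotide alone and look for a ladder, which signals slippage. Separately, I will supply just the next templated nucleotide and look for efficient addition of one base. Each candidate must then make correctly sized run-off with four unlabeled NTPs on denaturing PAGE, since one addition might lead nowhere.

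With the best primer, I will borrow the human starting conditions of 100 nM DNA and 1 µM each of POLRMT and TFB2M. I will increase primer to a yield plateau, leaving it in excess over product, and find the mouse TFAM optimum by titration. A time course spanning 5–15 minutes will test linearity.

Finally, I will keep unused primer on the gel, multiply the run-off fraction of lane counts by total primer concentration, and divide by DNA concentration. That is my number of primed copies per template.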